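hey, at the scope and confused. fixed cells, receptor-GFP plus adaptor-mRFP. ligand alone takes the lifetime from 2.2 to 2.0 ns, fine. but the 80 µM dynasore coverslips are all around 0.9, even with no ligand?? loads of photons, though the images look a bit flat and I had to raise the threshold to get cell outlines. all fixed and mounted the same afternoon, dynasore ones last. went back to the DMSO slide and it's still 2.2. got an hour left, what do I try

My bet is that dynasore's own short-lived fluorescence is swamping your GFP. It emits in green and red, and can survive fixation and rinsing and spread through the mountant. FRET would dim the donor, whereas lots of photons and poor contrast suggest added light. Since those coverslips were done last, also rule out a different mountant tube or sealant seeping in.

Spend the first ten minutes on a dynasore coverslip with the threshold off. Record a cell-free area, an untransfected cell and a spot focused up in the mountant in both channels, then do the same on DMSO at identical settings. Bright untransfected cells with dark surroundings point to drug held in the cells. A glow throughout the mountant means either leached drug or bad mountant, so image a drop of that mountant alone. If you have a GFP-only dynasore coverslip, a short lifetime there confirms an artefact. If polarisers are fitted, excite GFP and check red-channel anisotropy: FRET lowers it, while immobilised dynasore should raise it.

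Check the count rate too, because pile-up shortens lifetimes, though it's unlikely to explain this much. Cut the laser power fivefold, and stay there if the lifetime rises.

If there is background, soak one dynasore coverslip off in PBS, wash three times for five minutes and image it in PBS. Do a DMSO one alongside, since changing the medium shifts GFP's lifetime. This may not clear it, so only wash and remount the rest if the contrast returns and the two agree to well within 0.2 ns, ideally in GFP-only cells, otherwise without ligand. Recheck after remounting. Use the remaining time to save raw decays, including the backgrounds, and finish your DMSO measurements.

If it won't wash out, FRET is unmeasurable on those coverslips. A dynasore-treated GFP-only reference won't correct it, because the drug's share of photons varies with expression, and a biexponential fit can mistake drug for FRET. Repeat with thorough, quick washes before fixation (the block is reversible) and longer washes afterwards, testing first on dynasore-treated untransfected and GFP-only controls taken through to mounting. Your fallback is dynamin K44A without a fluorescent tag. Dyngo-4a is a close relative of dynasore, so it could give you the same trouble.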